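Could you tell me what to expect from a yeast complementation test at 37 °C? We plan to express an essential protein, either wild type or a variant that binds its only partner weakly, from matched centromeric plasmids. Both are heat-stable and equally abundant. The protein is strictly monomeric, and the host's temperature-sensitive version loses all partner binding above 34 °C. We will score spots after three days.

Your host carries a disabled protein, and such proteins can distort a test through whatever contacts they keep. A heat-inactivated resident may hold the partner and make a weak binder look worse, or assemble with the variant and conceal a defect. Reports are mixed, so where either is possible, you should check in a depleted host.

Both routes need an interaction that your resident lacks. It releases the partner at 37 °C, and it doesn't assemble with itself.

Expect growth to reflect the variant's own ability, which may be good despite its weak binding. Spot it beside wild type and empty vector, and read the plates as usual.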